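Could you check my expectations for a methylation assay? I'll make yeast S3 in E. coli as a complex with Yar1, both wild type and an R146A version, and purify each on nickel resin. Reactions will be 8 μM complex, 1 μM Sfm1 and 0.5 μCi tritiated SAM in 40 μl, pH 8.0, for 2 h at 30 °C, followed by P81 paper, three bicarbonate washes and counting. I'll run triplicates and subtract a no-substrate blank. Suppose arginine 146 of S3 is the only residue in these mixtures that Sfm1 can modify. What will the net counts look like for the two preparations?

The counter sees any tritium left on the paper, whatever it is attached to, so I need to ask what arrives with the complex that the no-substrate blank lacks. Yar1 is the obvious addition. But if Arg146 is the only residue Sfm1 can modify, neither Yar1 nor another site on S3 can accept label from it. Free SAM that survives the washes, and any SAM retained with the enzyme, should largely subtract out.

A single nickel step could also bring along an E. coli methyltransferase and some RNA or protein for it to modify. That would raise both preparations above the blank. To obscure the comparison, though, a trace contaminant would have to rival 1 μM Sfm1 acting on 8 μM substrate. A small residual signal seems much more likely than that, and a tube containing each complex without Sfm1 would reveal it.

Could the real signal be lost? Yar1 is acidic, but S3 has strongly basic surfaces that should bind P81, and methylarginine survives bicarbonate. Even partial capture should be enough, because the tube contains about 1.1 million dpm and transferring a few percent gives tens of thousands. With 320 pmol of substrate and roughly 6 to 35 pmol of SAM at typical specific activities, the label is limiting, so I wouldn't read the two-hour value as a rate. If no methylation occurred, both preparations would sit near the blank.

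I expect clearly positive net counts for wild-type S3–Yar1 and approximately zero for R146A, with the mutant scattering slightly above or below zero after subtraction. Your design should show that difference well.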